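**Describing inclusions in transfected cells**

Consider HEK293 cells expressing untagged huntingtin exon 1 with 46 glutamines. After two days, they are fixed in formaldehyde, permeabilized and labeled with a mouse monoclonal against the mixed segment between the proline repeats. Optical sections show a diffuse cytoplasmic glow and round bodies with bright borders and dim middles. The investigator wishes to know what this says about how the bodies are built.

It is natural to picture a core packed too tightly to admit antibodies. Yet another clone against the same proline-rich domain can label such bodies throughout, so test a second epitope before offering any explanation.

1. Stain the same cells with the mouse antibody and a pure proline-repeat antibody from a different host. Process untransfected cells alongside them.
2. Leave out antigen retrieval, as it may alter the difference being examined.
3. Draw a line across the middle of each body and compare the two intensity traces.
4. Classify every body visible in either channel as ringed, filled or unlabeled for each antibody.

When the repeat antibody fills the mouse antibody's ring, a general barrier to IgG is unlikely. Report that border and interior differ in epitope availability, for which the molecular cause is unknown. When it does not, try further repeat clones, since their performance varies with glutamine length and specimen. Rings with all of them cannot distinguish restricted entry from hidden or missing epitopes. The evidence for these patterns is mostly qualitative, so confirm them in each new preparation.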